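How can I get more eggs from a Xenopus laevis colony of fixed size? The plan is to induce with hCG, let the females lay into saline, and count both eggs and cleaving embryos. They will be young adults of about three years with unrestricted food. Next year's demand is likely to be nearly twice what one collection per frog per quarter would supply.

Most people would buy more frogs, assuming that any injection before three months are up will produce a poor clutch. Yet a rested female given hCG again one week later produces about as many eggs as she just did. Clutch sizes vary enough that a slight loss could be hidden.

Once your ethics committee agrees, use 500 U, give another 500 U on day seven, and only then start the three-month break. Output per cycle almost doubles, without detectable depletion or slower weight gain for up to about 21 months. The frog pays with another procedure and a stronger corticosterone response, which has cleared by her next cycle.

Do watch cleavage, because its rate averages roughly a third less in the second week. That might just reflect sperm, day or luck. Run several repeat females beside rested ones on a few occasions, with identical sperm and separate dishes. If they match, add nothing. If they trail, start by fertilising 50% more eggs and see whether that covers it. At your level of demand, induce twice.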